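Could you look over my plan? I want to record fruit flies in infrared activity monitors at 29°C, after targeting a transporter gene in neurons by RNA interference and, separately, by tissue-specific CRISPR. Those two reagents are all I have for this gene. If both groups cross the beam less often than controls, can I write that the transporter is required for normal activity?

Neither group inherits a disabled gene. With Drosophila pkm, strong RNA interference and body-tissue CRISPR both leave adults stuck in food, yet inherited null mutants move normally. Your transporter may or may not follow suit, so record two independent, sequence-confirmed nulls beside both groups and driver-only controls at 29°C. If the nulls are sluggish, claim a requirement, ideally after restoring the gene rescues them. If they are normal, put each reagent into the null background, where persisting sluggishness is an artifact. Hold the word "required" until the nulls support it.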